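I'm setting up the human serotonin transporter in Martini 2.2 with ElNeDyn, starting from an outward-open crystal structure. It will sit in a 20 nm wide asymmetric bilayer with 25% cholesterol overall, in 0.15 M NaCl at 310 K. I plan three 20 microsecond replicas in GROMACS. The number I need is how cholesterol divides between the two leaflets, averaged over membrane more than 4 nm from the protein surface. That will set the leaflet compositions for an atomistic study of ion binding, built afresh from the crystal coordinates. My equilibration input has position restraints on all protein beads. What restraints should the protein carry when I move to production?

Start with where your measurement lives. The patch covers about 400 square nanometres. Taking the transporter's radius as roughly 3 nm, your exclusion zone removes about 150, leaving 250 that should hold over two hundred cholesterol molecules. Most of your membrane is therefore in the region you care about.

Next compare the clocks. Martini cholesterol typically changes leaflets on a scale of about a microsecond, more slowly in ordered mixtures, and diffuses across this region in a similar time. Twenty microseconds should allow many exchanges. Phospholipids will hardly flip at all, so cholesterol settles around whatever leaflet populations you build.

Could the protein's conformation disturb that balance? ElNeDyn holds the backbone near the outward-open structure even without position restraints. Suppose its cross-section were wrong by a square nanometre or two in one leaflet. That is about half a percent of the leaflet's area, which moving a few cholesterols would offset. Bound cholesterol is likewise a small share of the pool, and local thickness distortions should largely fade within 4 nm.

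Preserving the ion sites might seem a reason to pin the protein, but your atomistic model starts again from the crystal, so nothing that happens to those sites carries over. Keeping every bead restrained would freeze side chains, prevent tilting and complicate pressure coupling. Even those effects would probably be small at your distance, but they buy you nothing. Drift is harmless because you can measure distances from the protein in each frame.

I would remove all position restraints for production and keep the standard ElNeDyn network, with semi-isotropic pressure coupling. As the one check, plot the distant cholesterol fraction in each leaflet against time, discard the initial relaxation, and confirm that the three replicas reach the same plateau. I am confident that this restraint choice is adequate, and I expect your starting phospholipid numbers to influence the answer far more.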